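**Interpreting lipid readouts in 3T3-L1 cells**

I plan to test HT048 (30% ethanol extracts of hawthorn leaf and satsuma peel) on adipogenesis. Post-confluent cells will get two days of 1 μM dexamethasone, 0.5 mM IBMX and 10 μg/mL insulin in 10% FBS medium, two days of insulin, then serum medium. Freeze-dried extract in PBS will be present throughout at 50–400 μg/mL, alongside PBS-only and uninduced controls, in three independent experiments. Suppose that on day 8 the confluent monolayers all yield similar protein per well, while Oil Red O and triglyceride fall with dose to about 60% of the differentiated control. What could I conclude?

Your cells meet the extract just as induction pushes them through a round or two of division, then remain in it for eight days as they fill with lipid. Could it simply be killing them? For cell loss to explain a 40% fall in triglyceride, a comparable share of the lipid-bearing cells would have to disappear. Damaged cells tend to detach and leave with medium changes and washes, so you would expect gaps and lower protein. Confluent layers with similar protein argue against that, and against a large block of the early divisions. Milder stress remains possible, but nothing here points to it.

A surviving cell could also become an adipocyte yet store less fat, through reduced synthesis or increased lipolysis. Both of your readouts would fall just as they would if fewer cells differentiated, so they leave the mechanism open.

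You could conclude that HT048 dose-dependently reduces lipid accumulation during 3T3-L1 differentiation, by up to about 40%, without gross cell loss. That is consistent with inhibited adipogenesis. Report triglyceride per unit protein, and measure PPARγ, C/EBPα and FABP4 if you want to claim that the differentiation programme itself is suppressed.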